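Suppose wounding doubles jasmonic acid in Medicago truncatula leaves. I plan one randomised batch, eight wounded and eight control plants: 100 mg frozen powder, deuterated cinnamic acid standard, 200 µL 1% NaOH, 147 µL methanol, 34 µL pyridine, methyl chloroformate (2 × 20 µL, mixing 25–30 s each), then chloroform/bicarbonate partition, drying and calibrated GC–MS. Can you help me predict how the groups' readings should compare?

The wounded group should read about twice as high as the controls, provided control levels are above your quantification limit. Methyl chloroformate converts jasmonic acid to its methyl ester, which partitions into chloroform and runs well by GC–MS.

Methyl jasmonate already in the leaf will join the same peak, but it is normally a small pool beside the free acid, so it should barely move the ratio. Deuterated cinnamic acid may not track jasmonic acid recovery exactly, but identical leaf amounts and reagents in one randomised batch make that a shared proportional error, which cancels between groups. Expect individual plants to scatter around a roughly twofold difference in means.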